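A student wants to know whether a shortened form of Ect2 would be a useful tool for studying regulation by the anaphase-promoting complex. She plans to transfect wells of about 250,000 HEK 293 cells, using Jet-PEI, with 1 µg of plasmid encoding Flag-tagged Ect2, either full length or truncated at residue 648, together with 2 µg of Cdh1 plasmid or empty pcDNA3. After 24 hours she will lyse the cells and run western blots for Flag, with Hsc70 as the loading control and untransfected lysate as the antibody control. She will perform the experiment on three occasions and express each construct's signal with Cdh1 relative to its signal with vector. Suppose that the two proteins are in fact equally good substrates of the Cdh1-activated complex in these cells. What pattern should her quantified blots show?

I'll follow the protein from plasmid to band. Each well receives 3 µg of DNA, and co-delivered plasmids mostly enter the same cells, so most Ect2 should meet the extra Cdh1. Differences in expression or transfer between the constructs cancel, because each is compared with its own vector control.

Once made, Ect2 can be destroyed through Cdh1 or by other routes. Could the truncated protein turn over so quickly that Cdh1 adds little? Roughly, if Cdh1 adds three times the basal removal rate, a quarter remains, whereas tripling that basal rate leaves half. That would matter, but the cut lies near the boundary between the DH and PH domains, and nothing given indicates such instability.

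Could lysis leave one form behind? Both retain the central nuclear localisation signals, and incomplete extraction largely cancels within each pair. Ubiquitinated Ect2 leaves the main band and is degraded, which is the loss she wants to measure.

I therefore expect both bands to weaken with Cdh1, giving similar Cdh1-to-vector ratios clearly below one, even if their starting intensities differ. The truncated band should run near 75 kDa and the full-length band near 100 kDa, with Hsc70 steady and neither Flag band in untransfected lysate.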